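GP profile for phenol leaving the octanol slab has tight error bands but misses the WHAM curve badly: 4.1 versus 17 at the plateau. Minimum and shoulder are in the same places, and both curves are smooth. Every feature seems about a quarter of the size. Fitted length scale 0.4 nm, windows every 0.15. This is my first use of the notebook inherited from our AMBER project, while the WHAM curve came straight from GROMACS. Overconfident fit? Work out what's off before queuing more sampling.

This looks like kcal/mol being compared with kJ/mol. Your ratio is 17/4.1 = 4.15, almost exactly the conversion factor of 4.184, and 4.1 kcal/mol is 17.2 kJ/mol. AMBER works in kcal/mol, while gmx wham defaults to kJ/mol. Overconfidence wouldn't shrink every feature equally, and a 0.4 nm length scale is reasonable for that spacing, so hold off on more sampling.

Multiply the GP curve and its band by 4.184, zero both profiles at the same place, and overlay them. If they match, find where the factor enters:

1. Most likely, the notebook correctly reports kcal/mol. Look for 4.184 or 0.239 in the loading and plotting code, and don't trust the axis label. Converting the output is then all you need.

2. The notebook may instead be mixing units. A Boltzmann constant of 0.001987, or kT near 0.596 at 300 K, means kcal/mol. The kJ/mol equivalents are 0.008314 and 2.494. Put kT, spring constants, errors and kernel amplitude in one system and refit, since rescaling can't repair mixed inputs.

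3. If the factor isn't in either place, look for a spring constant left over from the old project. A value about four times too small would shrink a force-based profile in the same way. Replace it with the one in your .mdp file.

While you're there, check the restraint convention. AMBER uses k(x − x₀)² with distances in Å, whereas GROMACS uses ½k(x − x₀)² in nm, so 1,000 kJ/mol/nm² in GROMACS corresponds to an AMBER constant of 1.195 kcal/mol/Å².

If a mismatch remains, calculate −k(⟨x⟩ − x₀) for each window in GROMACS units and integrate over the mean positions with the trapezoid rule. A plateau near 17 kJ/mol confirms that the notebook is at fault, and you can use the WHAM curve while you compare those gradients with the ones the notebook feeds to the GP.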